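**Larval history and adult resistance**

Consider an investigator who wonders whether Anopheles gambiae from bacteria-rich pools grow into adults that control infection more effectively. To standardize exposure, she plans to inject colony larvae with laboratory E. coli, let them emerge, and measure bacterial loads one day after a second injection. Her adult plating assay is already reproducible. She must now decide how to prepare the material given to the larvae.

The larval inoculum should be alive, at roughly 34,000 colony-forming units in 69 nL. Heating it prevents infection from carrying over, but can also erase a benefit that would otherwise remove over half the adult load. Undegradable microspheres protect too, suggesting that what matters is continued presence through metamorphosis. Because this interpretation remains tentative, compare live cells with beads, heated cells, sterile medium and no treatment. Handle carryover at the counting stage: give larvae a tetracycline-sensitive strain, give adults a resistant one, and plate homogenates on tetracycline.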